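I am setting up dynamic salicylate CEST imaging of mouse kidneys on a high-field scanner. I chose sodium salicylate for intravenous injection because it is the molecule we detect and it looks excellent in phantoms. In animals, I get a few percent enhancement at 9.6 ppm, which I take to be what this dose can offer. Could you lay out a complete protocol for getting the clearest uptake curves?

What stands out is that you chose the agent in phantoms, which reveal nothing about delivery or metabolism. Aspirin fails that screen because its phenolic position is acetylated, yet blood and liver esterases convert it to salicylate within minutes. Given intravenously, it can yield faster-rising kidney contrast of around 15%, where equimolar sodium salicylate yields around 5%. Weaker albumin binding may improve its delivery, though that explanation is untested.

1. Make aspirin DL-lysine your lead candidate, since this change matters most. Just before use, dissolve it in sterile water at 300 mM, about 98 mg/mL. Keep a comparison group on equimolar sodium salicylate.
2. Establish tolerability. A 100 µL dose supplies roughly 240 mg/kg of aspirin, which is high.
3. Acquire a B0 map, unsaturated references (M0) and baseline images at ±9.6 ppm. Saturate at 6 µT for 3 seconds, with a 10-second repetition time.
4. Give 100 µL intravenously and alternate the offsets for 60–70 minutes. Both agents look weak in the first few minutes and peak at 30–40 minutes, so stopping early hides their difference.
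5. From the saturated signal Mz, calculate ST = 1 − Mz(+9.6 ppm)/M0. Subtract the average preinjection ST.
6. Reduce motion fluctuations with a moving average of about 20 images. Shorten it if it distorts the upslope of your pilot curves.
7. Verify that muscle remains near baseline. Salicylurate and the glucuronides will not contribute, but 2,5-dihydroxybenzoate at 8.5 ppm overlaps slightly. Tissue mass spectrometry can check for it.

The threefold gain rests on little evidence, so let your comparison group decide. Add T1 correction and a lysine-only control if you care about mechanism. Expect less contrast at 3 T, and do not assume the advantage extends to other organs, other precursors or people.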